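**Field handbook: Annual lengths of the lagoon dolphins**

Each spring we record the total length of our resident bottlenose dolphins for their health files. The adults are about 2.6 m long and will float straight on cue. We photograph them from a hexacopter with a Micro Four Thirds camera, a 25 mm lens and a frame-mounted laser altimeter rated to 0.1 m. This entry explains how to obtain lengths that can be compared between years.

1. **Plan on 45 m.** Effective height error over water can reach 0.3–0.4 m, and its percentage passes directly into length. Sharper pictures from around 16 m therefore give two to three times the scatter, with similar average accuracy.
2. **Calibrate the lens, correct for tilt and smooth altimeter spikes.** Each affects the scale.
3. **Photograph a measured floating pipe on separate hovers at several heights.** The starting figures rest on few animals, so calculate the mean and standard deviation (CV) of relative error at each height H.
4. **Fit CV² = (s/H)² + (kpH/(fL))² + c².** This estimates actual height error s and height-independent variation c. Supply target length L, focal length f and recording-mode pixel pitch p in metres, and pixel error k from repeated marking.
5. **Work near H = √(Lfs/(kp)), within permitted, tested heights.** This balances height and marking errors. Using the rating for s would put you much too low.
6. **Verify bias and spread on another day.** Fresh flights test the fit and show whether the rostrum and fluke notch stay distinct.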